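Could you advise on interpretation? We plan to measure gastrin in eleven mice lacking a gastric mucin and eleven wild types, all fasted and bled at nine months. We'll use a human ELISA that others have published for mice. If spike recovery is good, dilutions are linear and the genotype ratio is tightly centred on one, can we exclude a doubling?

You would be relying on a reagent made for one molecule to report on its relative, and small differences can silence such reagents. One common DNA dye, for instance, appears to under-read phage T4 DNA, probably because its bases carry sugars. Your antibodies might similarly under-read mouse gastrin, leaving a precise comparison of background that hides a doubling.

So you couldn't exclude it yet. At least one published human kit misses established mouse hypergastrinaemia, though the reason is unproven. Human spikes don't test mouse recognition, and cross-reacting material can dilute linearly.

Add four known high-gastrin mice and four matched controls, and dilute the high sera into the normal range to see whether twofold steps register. If the controls separate poorly, switch to a mouse-validated radioimmunoassay.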